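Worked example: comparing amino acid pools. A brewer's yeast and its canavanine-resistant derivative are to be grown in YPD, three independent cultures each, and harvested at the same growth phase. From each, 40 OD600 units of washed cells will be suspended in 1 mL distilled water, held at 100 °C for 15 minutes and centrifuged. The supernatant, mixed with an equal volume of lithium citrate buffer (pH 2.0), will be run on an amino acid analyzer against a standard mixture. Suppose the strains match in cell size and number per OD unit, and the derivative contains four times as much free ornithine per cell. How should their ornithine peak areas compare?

The obvious expectation is a fourfold larger ornithine peak for the derivative. Equal OD units contain equal numbers of cells here, both samples are extracted into 1 mL and diluted twofold, and peak area is proportional to the amount injected.

To undo this, the preparation would have to recover ornithine differently from the two strains, or create it during extraction. Yeast contains arginase, which converts arginine to ornithine, so could the arginine pool inflate the peak? That would require the enzyme to stay active in the extract, but a 1 mL sample heats quickly and arginase is denatured early in the boil. Chemical hydrolysis of arginine is negligible in 15 minutes near neutral pH, and ornithine itself is stable under these conditions.

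Unequal recovery is also unlikely. Boiling disrupts both the plasma membrane and the vacuole, where much of the ornithine is stored, and this small, very soluble molecule should escape equally well from closely related cells of the same size. Washing removes amino acids carried over from YPD, and any fractional loss shared by both strains cancels in the ratio.

The straightforward expectation therefore holds. With equal injections within the analyzer's calibrated range, the derivative's mean ornithine peak area should be about four times the parent's, at the same retention time, with some scatter among the three cultures.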